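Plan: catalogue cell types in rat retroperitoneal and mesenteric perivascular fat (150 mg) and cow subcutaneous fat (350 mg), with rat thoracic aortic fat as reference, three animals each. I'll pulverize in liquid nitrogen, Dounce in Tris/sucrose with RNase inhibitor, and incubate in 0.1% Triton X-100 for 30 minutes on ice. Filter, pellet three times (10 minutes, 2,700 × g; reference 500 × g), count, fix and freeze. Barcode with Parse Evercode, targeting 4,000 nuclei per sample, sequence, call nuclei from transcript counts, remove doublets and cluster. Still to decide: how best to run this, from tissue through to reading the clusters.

Suppose nuclear counts look adequate and the aortic reference clusters well, yet the white fat gives indistinct clusters. Counting shows that particles survived, without showing that they retained RNA. The reference is also a poor safeguard, because it is densely cellular brown-like fat, spun more gently.

Working backwards leads to nucleus calling, which needs nuclei to carry clearly more transcripts than background barcodes. Dissolved RNA alone is a limited threat, since Parse barcodes within fixed particles and washes between steps. RNA attached to debris can follow the nuclei, however. Pulverizing creates fragments, thirty minutes in Triton allows leakage and degradation, and three spins at 2,700 × g collect material that 500 × g leaves behind.

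White fat supplies few nuclei per milligram, making this a substantial risk, especially in the 150 mg rat samples. As a rough illustration, nuclei with thousands of transcripts separate from a background of a hundred, whereas damaged nuclei with a few hundred merge into it. Doublet removal cannot repair that.

The likeliest weak point is therefore rat white fat with no clear barcode-rank knee, although only a pilot can establish its severity. Before committing all samples, sequence a small preparation from each depot. Use more tissue where possible, roughly five to ten minutes of lysis, RNase inhibitor throughout, and a density cushion or sorting to remove debris, treating the reference identically. Check nuclear morphology and RNA quality. Require a distinct knee and substantial intronic reads, and never force 4,000 calls. Name only clusters with distinct markers across animals, treating ubiquitous adipocyte transcripts as background and missing cell types as inconclusive.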